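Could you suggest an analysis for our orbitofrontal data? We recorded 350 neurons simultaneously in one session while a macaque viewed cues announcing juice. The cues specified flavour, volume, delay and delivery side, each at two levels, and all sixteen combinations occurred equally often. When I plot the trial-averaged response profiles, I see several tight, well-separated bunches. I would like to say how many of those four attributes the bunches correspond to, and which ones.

Your sixteen equally frequent combinations make the four attributes exactly uncorrelated, so cells encoding different attributes will lie along perpendicular axes.

That matters because choosing the best match between clusters and variables can undercount in juice-choice experiments. There, offered and chosen values are correlated, and preferences drift across pooled sessions, so neighbouring clusters probably merge. You have perpendicular candidates, a single session and well-separated bunches. You can use the best match for both the number and the identity of the attributes.

1. Represent each neuron by its sixteen mean rates, and code each attribute as +1 or −1 across the same conditions. Centre all vectors and scale them to unit length.
2. Add the negative of each response, since a cell may prefer either level of an attribute.
3. Confirm the bunches by testing whether nearest-neighbour angles are smaller than in random data processed identically.
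4. Run spherical k-means for three to ten clusters, calling each partition U. Leave out two clusters from the search, since mirroring alone can produce them, but inspect that solution if everything lies along one axis.
5. For each of the fifteen non-empty attribute subsets, assign every response to the closest signed attribute by cosine similarity. Call this partition V.
6. Compute adjusted mutual information as (MI − E[MI]) / (max(H(U), H(V)) − E[MI]). Here MI is the mutual information between partitions, E[MI] is its expected value by chance, and H is entropy.
7. View the scores across all cluster counts and subset sizes, and jackknife over neurons to check that the maximum is stable.
8. Report the subset at the maximum, with the best subset at each other size for comparison.

Expect about two clusters per attribute if both signs occur. A stable maximum is a reasonable answer here, and you need not adjust its count upwards.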